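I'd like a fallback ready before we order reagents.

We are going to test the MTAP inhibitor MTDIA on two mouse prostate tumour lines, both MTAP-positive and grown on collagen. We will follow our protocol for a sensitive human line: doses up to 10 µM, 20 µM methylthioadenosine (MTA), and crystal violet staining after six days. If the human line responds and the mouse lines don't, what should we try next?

Your protocol carries a stopping time over from cells in which the drug acts promptly. Whenever that is done, an effect that accumulates gradually can be missed altogether, and the temptation is to push the dose. Morpholinos, which alter RNA splicing, illustrate this in mature lab-grown retina. They look weak after a few days but gain effect over weeks, while higher concentrations soon become toxic.

Your mouse cells might likewise still be on their way to responding. You could drop two useful models, or escalate to doses that say little about MTAP. I can't promise that mouse cells behave this way, but human prostate lines can go from no low-dose response on day 6 to a nanomolar IC50 on day 12. An early rise in MTAP may explain the wait.

So try time first. Keep the MTA, start the series near 1 nM, and treat for twelve days or more with fresh medium and compounds every two days. Switch to viable counts every four days, replating into larger vessels and comparing with MTA-only cultures. A delayed response should appear as a falling IC50, which you should follow until it settles. Give up on a line only after a completely flat course.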